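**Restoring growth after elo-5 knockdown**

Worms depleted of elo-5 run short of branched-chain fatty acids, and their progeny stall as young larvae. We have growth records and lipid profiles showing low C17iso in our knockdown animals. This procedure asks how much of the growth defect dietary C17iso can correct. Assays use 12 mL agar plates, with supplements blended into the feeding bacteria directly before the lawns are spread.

1. Order high-purity C17iso methyl ester. This choice matters most, because a free fatty acid added at seeding can appear inactive even when the worms need that lipid. Esters are thought to enter more readily. A sodium salt is no dependable substitute, as buffer converts both acid and salt to the same species.
2. Prepare a 100 mM stock in ethanol and store it frozen under inert gas. Check that it is fully dissolved before use so that doses are consistent.
3. Aim for 100 µM, a workable level for this ester. Multiply by the agar volume and divide by the stock concentration, which gives 12 µL per plate. Using the lawn volume would severely underdose the animals.
4. Blend the stock into the bacteria and spread immediately. Give controls 12 µL of ethanol to account for solvent effects.
5. Score growth, allowing for partial recovery. If there is none, measure C17iso in washed worms and titrate, since delivery may have failed.
6. Add free acid plates if you need to compare forms. The ester's advantage is not established for every lipid.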